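Six protein subunits, packed tightly or coming apart in transit, can leave a sizing column just where four should. Someone expecting four will feel vindicated, and may remain so until the mass is measured independently of shape. I tell you this, my friend, because a single coordinate can belong to more than one thing.

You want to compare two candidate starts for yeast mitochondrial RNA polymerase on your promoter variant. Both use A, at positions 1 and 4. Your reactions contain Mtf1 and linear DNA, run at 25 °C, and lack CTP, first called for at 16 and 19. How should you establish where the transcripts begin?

Length would be your equivalent of elution volume, and it is similarly ambiguous. The upstream start gives 15 nucleotides and the downstream one 12, but downstream RNA that leaks to the second stop also gives 15. You could thus confirm a start that is never used. With this enzyme that is only a suspicion, but it makes the longer band an upper limit until you identify 5′ ends.

Ordinarily I'd look for the downstream start's γ-labeled nucleotide in that band. Since both your starts use ATP, the label can't distinguish them. Instead, make longer transcripts with all four nucleotides and map them by primer extension beside a sequencing ladder. Accept the upstream start only if an end maps to position 1.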